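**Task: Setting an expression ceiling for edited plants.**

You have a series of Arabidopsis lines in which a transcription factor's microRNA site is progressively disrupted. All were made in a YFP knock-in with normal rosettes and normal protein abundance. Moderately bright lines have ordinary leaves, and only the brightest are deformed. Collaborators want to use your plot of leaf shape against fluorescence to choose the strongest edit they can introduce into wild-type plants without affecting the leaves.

The ceiling from this plot may be too high. YFP can reduce activity per molecule without changing the parent's appearance or protein level. An edit tolerated in the knock-in could then deform plants that make fully active protein.

Recreate the candidate edits directly in untagged plants, especially those just below the apparent ceiling. Grow them beside the tagged series and both parents, after piloting growth temperatures.

For each allele, divide background-subtracted fluorescence by that of the tagged parent, using matched cells and stages. Confirm by RT-qPCR that mRNA shifts similarly in both backgrounds. Then plot graded leaf defects from the **untagged** line against fold derepression from its **tagged** counterpart, and read the ceiling from that curve.

Milder defects in tagged plants at similar derepression suggest a weakened fusion, which you can test by measuring a direct target in both parents. Agreement for the strongest allele is insufficient, because both versions may be far past the threshold. Evidence for this effect is limited to one animal protein, so let your intermediate alleles decide.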